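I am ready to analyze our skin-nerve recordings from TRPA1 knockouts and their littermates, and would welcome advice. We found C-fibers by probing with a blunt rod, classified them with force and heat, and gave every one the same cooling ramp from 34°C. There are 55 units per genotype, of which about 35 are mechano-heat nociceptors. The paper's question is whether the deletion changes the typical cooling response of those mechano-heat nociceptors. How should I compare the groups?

You can analyze the recordings you already have. Probing for about 50 units becomes inadequate when a paper makes claims about all the cold sensitivity left in the skin. A sparse, strongly responding class can then go unseen, and each genotype needs an additional search with ice held above warm skin. Your question concerns the typical behavior of mechano-heat nociceptors, which make up most of your sample and are readily found with a rod.

Apply one response criterion to both genotypes, preferably with the labels hidden. Divide the number of cold-responsive mechano-heat units by the number of mechano-heat units cooled, and give a confidence interval. Compare spikes per ramp across all those units, then peak rate and threshold among the responders. Account for units coming from the same mouse, for example with a mixed model.

Show individual values and the interval around each genotype difference, since 35 units per group may leave a modest effect unresolved. Name mechano-heat nociceptors in the conclusion. No additional search is needed for that claim.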